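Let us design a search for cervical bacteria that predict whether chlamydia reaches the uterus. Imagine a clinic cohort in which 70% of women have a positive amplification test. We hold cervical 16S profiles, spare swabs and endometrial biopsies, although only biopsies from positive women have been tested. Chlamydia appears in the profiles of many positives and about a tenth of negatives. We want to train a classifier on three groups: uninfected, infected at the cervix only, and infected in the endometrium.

A classifier learns whatever labels we give it, so that tenth comes first. You may want to dismiss their reads because the diagnostic detects fewer organisms than sequencing needs. But no assay detects organisms that its swab left behind.

With prevalence p, clinical sensitivity Se and specificity Sp, the fraction of negatives who are infected is p(1−Se)/[p(1−Se)+(1−p)Sp]. Put in 0.70, 0.95 and 1, and you get about 10%. Missed infection could explain all those women, and some could have the very endometrial infection we hope to predict.

So we extract their spare swabs and biopsies separately and run chlamydia-specific qPCR in replicate. I expect most to confirm, though the evidence for that is limited. We therefore include blanks and women negative by both methods, and distrust the confirmation if they amplify similarly.

Confirmed women are relabeled as infected, and their biopsies determine which infected group they join. Anyone whose endometrial status remains unresolved counts in infected-versus-uninfected comparisons but stays out of the model of spread. Now we train, and then repeat with the original labels to see what changes.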